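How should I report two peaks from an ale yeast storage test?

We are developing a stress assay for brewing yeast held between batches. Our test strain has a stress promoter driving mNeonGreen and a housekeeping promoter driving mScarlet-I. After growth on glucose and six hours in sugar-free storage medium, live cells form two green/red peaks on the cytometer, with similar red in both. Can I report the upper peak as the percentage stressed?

No, because the lower peak could contain your least healthy cells. Sugar removal can sharply acidify part of a yeast population. That suppresses mNeonGreen fluorescence far more than mScarlet-I, although their frequently cited pKa values are close, so equal expression can produce separate peaks.

Make mScarlet-I your stress reporter, confirm that it responds to a known stress, and report red height over forward-scatter height, excluding clumps and budded cells. Brewing strains may differ from laboratory ones, so store constitutive controls of each color identically and see whether only green splits.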